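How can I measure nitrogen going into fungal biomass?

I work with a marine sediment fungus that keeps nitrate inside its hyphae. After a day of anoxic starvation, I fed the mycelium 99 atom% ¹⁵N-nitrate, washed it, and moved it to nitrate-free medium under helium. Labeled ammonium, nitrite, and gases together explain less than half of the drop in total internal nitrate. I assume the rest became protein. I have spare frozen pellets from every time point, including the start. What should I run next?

Best answer: Run the starting pellets for nitrate isotopes before you pay for protein analysis. Starvation may have left plenty of ordinary nitrate in the hyphae. Its disappearance counts in your total, but its products carry no excess label. A half-labeled store would hide half your product even with no assimilation at all.

Freeze and thaw at least three pellets repeatedly, allowing for nitrate in any carried-over liquid. Measure total nitrate in part of each extract. In the rest, remove nitrite, reduce nitrate with cadmium, convert the resulting nitrite to N₂ with sulfamic acid, and quantify ¹⁵N by isotope ratio mass spectrometry.

Divide ¹⁵N-nitrate by total nitrate to get f, then divide each apparent yield by f, carrying its error through. For example, 40% recovery would become 80% if f were 0.5. Don't borrow that value, since the evidence on labeling efficiency is thin and may not transfer to fungi.

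Use later pellets to confirm that f held steady. If the corrected sum is still clearly below 100%, testing the biomass makes sense.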